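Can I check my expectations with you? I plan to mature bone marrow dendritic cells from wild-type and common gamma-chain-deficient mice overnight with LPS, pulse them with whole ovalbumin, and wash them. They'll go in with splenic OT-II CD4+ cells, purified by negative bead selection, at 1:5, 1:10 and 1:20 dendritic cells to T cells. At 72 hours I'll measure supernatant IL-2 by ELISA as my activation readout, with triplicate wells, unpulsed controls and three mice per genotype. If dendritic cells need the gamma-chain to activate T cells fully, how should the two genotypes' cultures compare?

I start with which cells lack the gamma-chain. The OT-II cells are normal in both arms, so their ability to make and respond to IL-2 is intact, and any difference should originate with the dendritic cells.

I do wonder whose IL-2 the ELISA will see, because mouse dendritic cells can make some after LPS. To distort the comparison, their output would have to approach that of the responding T cells. But it is mostly an early, transient burst, and you mature them overnight and then wash away what has accumulated. They are also outnumbered five- to twentyfold by T cells, many of which recognise the antigen and will secrete far more. Unpulsed wells will reveal any continuing LPS-driven secretion. They would miss a little induced by cognate T cell contact, but I see no reason for that to rival the T cell output.

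My other thought is consumption, since IL-2 at 72 hours reflects what was made minus what was used. Wild-type dendritic cells might remove some that deficient cells cannot, but they are a minor sink beside activated, CD25-rich T cells. Those T cells could narrow the gap in the most strongly stimulated wells. Reversing it would require the better-activated cultures to exhaust their IL-2 while the weaker ones retained theirs, which I would not expect across your fourfold range of dendritic cell numbers.

So if dendritic cells need the gamma-chain to activate T cells fully, I expect less IL-2 in the deficient cultures than in wild-type cultures at matched ratios. Both should generally decline from 1:5 to 1:20, with unpulsed wells near background. A partial requirement should give a reduced but still antigen-dependent response, possibly clearest where dendritic cells are limiting. Your design is a reasonable test of that.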